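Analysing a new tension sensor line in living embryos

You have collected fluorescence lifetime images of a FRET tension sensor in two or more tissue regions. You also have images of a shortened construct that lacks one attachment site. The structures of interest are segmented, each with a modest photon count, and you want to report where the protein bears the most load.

**What can go wrong:** It is tempting to subtract the shortened construct's lifetime and call the remainder tension. Such controls ordinarily have more FRET and shorter lifetimes, including for cadherins and vinculin in embryos. For nesprin-2G and NEMP1 in mouse embryos, however, the control can read longer although the sensor still responds to force. This exception is thinly documented and supplies no general correction.

**First, obtain reliable lifetimes.**

1. Model the full field as A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with a measured or fitted Gaussian instrument response. Maximise the Poisson likelihood, and use a single exponential where that suffices.
2. Combine each structure's photons over successive frames, accepting poorer time resolution.
3. Lock τauto and the response to the field's values, leaving A, B and τsignal free. Record τsignal only. The fast term is probably autofluorescence and drags any average down.
4. Try successive window end points, applying one automatic fit-quality rule to stop before background raises the estimate.

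**Then, test the baseline.**

1. Measure a donor-only construct. If it is not longest, revisit the constructs and fits. It sets zero FRET for E = 1 − τ(sensor)/τ(donor-only), but cannot set zero force.
2. Confirm that control and sensor occupy the same structures, then compare means. Similar scatter does not indicate failure.
3. Measure the control in every region. If it rises and falls with the sensor, suspect an artefact.
4. Treat sensor embryos with Rho-kinase inhibitor or vehicle, expecting a shorter lifetime with inhibitor. Stretch the tissue as well, looking for a higher mean or greater variance.

**Decide what to report.** A correctly placed, regionally constant control is usable if it lies below the sensor and relaxation narrows the gap. The gap need not close, since inhibition may be incomplete. If the control lies above, omit the subtraction, and infer neither compression nor failure from that alone. In both cases, report regional differences within the force-responsive sensor, counting embryos as replicates.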